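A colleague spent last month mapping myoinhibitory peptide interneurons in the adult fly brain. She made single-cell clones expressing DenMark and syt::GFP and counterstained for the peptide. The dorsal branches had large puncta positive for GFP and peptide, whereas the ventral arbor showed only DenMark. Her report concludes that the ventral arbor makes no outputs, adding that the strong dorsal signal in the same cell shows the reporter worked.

The clones rule out overlap between cells, but the internal control does not support the conclusion. In peptidergic neurons, syt::GFP can travel mainly with dense-core vesicles. Its brightness on peptide-filled branches therefore does not show that it would reveal small clusters of clear vesicles ventrally.

She should repeat the clones with nsyb::GFP and the same peptide stain. Ventral nsyb::GFP puncta alongside DenMark, without peptide, would suggest mixed synaptic input and output. Weak, smooth label on the main neurite should be discounted as probable transport. If both vesicle reporters are absent, input is a fair assignment, and some peptidergic brain cells do appear that well polarized.

Because the reporters' preferences are inferred from staining in one cell class, a disputed arbor needs serial-section immunogold electron microscopy. She should look for clustered clear vesicles or a dense bar facing a postsynaptic thickening, including between varicosities, without insisting on T-bars. Peptide-poor profiles will often escape labeling. Until these checks are done, her report should leave ventral output unresolved.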